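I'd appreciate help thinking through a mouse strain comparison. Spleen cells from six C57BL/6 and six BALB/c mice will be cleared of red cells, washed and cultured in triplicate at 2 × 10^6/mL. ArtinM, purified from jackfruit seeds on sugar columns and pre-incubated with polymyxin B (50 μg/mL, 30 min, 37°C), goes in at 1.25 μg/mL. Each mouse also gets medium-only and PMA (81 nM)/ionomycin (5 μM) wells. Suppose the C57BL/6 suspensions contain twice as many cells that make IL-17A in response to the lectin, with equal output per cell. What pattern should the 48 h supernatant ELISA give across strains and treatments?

Let's walk through what reaches the cells besides the lectin. A seed preparation can pick up endotoxin from columns and buffers, and this could make macrophages and dendritic cells release IL-1 and IL-23, which promote IL-17A. To distort our comparison, it would have to rival the lectin's effect. But we add only 1.25 μg/mL of protein, polymyxin B neutralises most ordinary endotoxin, and endotoxin alone is a weak IL-17 stimulus in unprimed spleen cultures. Any remaining contribution should be small.

Polymyxin itself can disturb membranes at high concentrations. However, 50 μg/mL is the pre-incubation concentration, and a tenfold or greater dilution into the wells leaves at most 5 μg/mL, which spleen cells generally tolerate. Likewise, mannose left from column elution could compete for ArtinM, but this would take roughly millimolar levels in the well, which are unlikely after normal dialysis and dilution. Red cell removal and washing apply to both strains, and our assumed twofold difference already describes the resulting suspensions.

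Finally, PMA and 5 μM ionomycin will stress and probably kill some cells over 48 h. That could limit the positive control's yield, but IL-17A released early remains in the supernatant, and the lectin wells are unaffected.

We therefore expect medium-only wells to be near the detection limit in both strains, and ArtinM to raise IL-17A in both, with C57BL/6 giving roughly twice the BALB/c concentration after background subtraction. Equal cell density preserves the difference in responder numbers, and the ELISA sums their output, provided we read within its standard curve. PMA/ionomycin should give a clear response in both strains, plausibly higher in C57BL/6. It need not show the same twofold ratio or exceed ArtinM, because it bypasses surface receptors and recruits a different set of cells.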